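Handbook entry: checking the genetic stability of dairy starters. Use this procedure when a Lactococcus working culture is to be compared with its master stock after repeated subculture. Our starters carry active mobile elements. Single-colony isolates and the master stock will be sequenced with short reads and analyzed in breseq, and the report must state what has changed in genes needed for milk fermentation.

1. Discard calls shared with the master stock, because they predate subculture.
2. Log 1→2 duplications of target-site length as probable insertion sequences. In Halobacterium, breseq can show just an 8–11 bp duplication for an element adding a kilobase or more. Lactococcus is untested in this respect, but its active elements justify the same default.
3. Amplify across each site and compare the band with the reference length, because true slippage duplications give the same notation.
4. Sanger-sequence the product to identify the added DNA, and enter that structure in the stability report.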